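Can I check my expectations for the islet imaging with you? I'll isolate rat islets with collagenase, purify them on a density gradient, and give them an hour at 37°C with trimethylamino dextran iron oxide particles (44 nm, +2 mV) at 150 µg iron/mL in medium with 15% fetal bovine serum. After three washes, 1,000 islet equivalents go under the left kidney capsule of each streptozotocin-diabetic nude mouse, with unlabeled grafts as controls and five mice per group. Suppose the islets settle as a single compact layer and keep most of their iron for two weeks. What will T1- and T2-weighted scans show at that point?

I start with what the iron does once it is inside the islets. Particles packed into endosomes create strong local field gradients that dephase nearby water, shortening T2 and especially T2*. A thousand islet equivalents in one compact layer concentrate that effect, so with most of the iron retained I expect clear signal loss.

Could the graft be bright on T1 weighting? Dilute, dispersed iron oxide can do that at short echo times, but clustering restricts water access and favors transverse over longitudinal relaxation. Brightening would need a very short echo time or much less concentrated iron, so it is unlikely with conventional sequences here.

I also wonder whether a cationic label could damage the islets enough to make these grafts unrepresentative. Strongly positive particles can disrupt membranes, but +2 mV is nearly neutral, the coating is dextran, and exposure lasts only an hour in 15% serum before washing. It would take substantial cell loss to compromise a graft of this size, and these conditions make that unlikely. Blood glucose in the labeled and unlabeled groups will reveal any major impairment.

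At two weeks, I expect a dark band or crescent under the left kidney capsule on both T1- and T2-weighted scans, generally more conspicuous on T2. It will probably look thicker than the actual graft, particularly with gradient echoes, and individual islets will not be resolved. Unlabeled grafts should show no comparable signal void and may be hard to distinguish from neighboring tissue. I would read the dark band as the location of the retained label, with glucose control and insulin staining establishing that the graft is functioning.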